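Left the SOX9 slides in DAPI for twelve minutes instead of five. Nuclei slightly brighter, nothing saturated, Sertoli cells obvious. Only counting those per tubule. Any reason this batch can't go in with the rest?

No, put them in with the rest. DAPI is only your counterstain, and twelve minutes is well within the range people routinely use. The extra time won't change which cells are SOX9 positive, and with nothing saturated and the Sertoli cells obvious, your counts per tubule should be comparable.

If you count by eye, carry on as usual. If software outlines the nuclei using a fixed DAPI threshold, glance at the outlines in a few tubules, since brighter neighbours can occasionally merge. Shortening the DAPI exposure will fix that if it happens. Keep the SOX9 settings the same as for the other batches and jot the twelve minutes in your notebook.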